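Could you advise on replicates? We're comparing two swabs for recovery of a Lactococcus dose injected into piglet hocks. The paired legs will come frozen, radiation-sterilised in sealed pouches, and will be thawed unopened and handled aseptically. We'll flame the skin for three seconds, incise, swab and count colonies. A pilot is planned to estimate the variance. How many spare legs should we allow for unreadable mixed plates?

Entering through briefly heated skin would ordinarily make me allow for heavy losses. A passing flame probably misses bacteria tucked among hairs and folds, so joint swabs from ordinary thawed piglets often grow a mixture.

That requires living bacteria on the skin to begin with. Your legs are sterilised throughout and stay sealed while they thaw, so there are no residents to survive the flame or multiply beforehand.

You need no spare legs on that account, and your preparation can stay as it is. Assign one swab type to each leg of a pair at random, keep the dose and timing constant, and use the pilot's variation in paired log counts to set the number of pairs.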